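A Cre driver is meant to tag one cell type permanently, along with its descendants. BCMA looks ideal for tagging antibody-secreting cells, being confined to them in adult mice. Yet I read that BCMA-Cre tags the whole body, probably because early embryos briefly express it. Evidently a tool acts wherever its target occurs, including places left out of the original survey.

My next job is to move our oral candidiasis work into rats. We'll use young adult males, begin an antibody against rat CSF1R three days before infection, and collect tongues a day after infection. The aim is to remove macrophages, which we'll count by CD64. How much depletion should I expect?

My picture of CSF1R and CD64 comes mostly from other mouse organs, which say as little about rat tongue as an adult atlas says about embryos. Unsurveyed cells could be removed and entered in my records as macrophages. Unlike Cre, though, these markers record no ancestry, so I need to search the present tissue.

I can't promise clearance. In infected mouse tongue, four days of blockade leaves Langerin⁻ macrophage-like cells near control numbers and, inexplicably so far, removes most Langerin⁺ dendritic cells, which are CD64-high. I suspect that rats could behave similarly. I'll run a pilot with rat-validated reagents, count Langerin⁺ and Langerin⁻ phagocytes separately against infected isotype controls, check their identity by Zbtb46 expression, and inspect epithelial sheets for missing cells.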